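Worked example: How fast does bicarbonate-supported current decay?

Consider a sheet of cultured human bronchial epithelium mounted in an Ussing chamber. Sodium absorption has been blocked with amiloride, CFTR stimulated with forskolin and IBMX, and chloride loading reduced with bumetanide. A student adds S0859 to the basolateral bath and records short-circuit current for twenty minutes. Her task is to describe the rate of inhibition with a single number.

Two responses contribute to the early record. Besides inhibiting uptake, S0859 elicits a small, passing increase in current. This increase withstands CFTR inhibition but is reduced by CaCCinh-A01, so calcium-activated chloride channels may carry it. Since bumetanide has already removed over half the CFTR current and S0859 removes little more, even a slight increase can bias a fit begun at time zero.

The increase is poorly characterized, so the student should first time it in matched cultures containing CFTRinh-172. She can then fit only the later points to I(t) = I∞ + A·exp(−t/τ), where I∞ is the final current and A the amplitude.

Two alternatives retain earlier points. Apical CaCCinh-A01 is suitable if it demonstrably abolishes the increase while leaving CFTR current intact. Subtracting the baseline-corrected control gives an approximate correction, provided that control returns to baseline. In some preparations S0859 depresses current without CFTR, and subtraction would discard part of the inhibition.

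The apparent τ should withstand a later starting point. If the increase obscures most of the fall, she should report plateau inhibition alone.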